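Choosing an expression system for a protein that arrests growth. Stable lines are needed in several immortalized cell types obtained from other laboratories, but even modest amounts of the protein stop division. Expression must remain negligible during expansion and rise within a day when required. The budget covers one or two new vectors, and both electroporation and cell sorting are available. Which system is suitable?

An all-in-one Tet-On 3G system in a piggyBac transposon is the best fit for most lines. The two vectors are the transposon, carrying the gene under TRE3G plus constitutive rtTA and a fluorescent marker, and a transposase plasmid. Background is low, and doxycycline gives strong expression within a day.

Before ordering, ask how each line was made. SV40 large T or HPV E6/E7 can blunt an arrest that depends on p53 or Rb. A few lines were immortalized using Tet-Off and still express its activator, tTA, which would drive the gene without doxycycline and prevent expansion. If the history is unclear, transfect parental cells with a Tet-responsive reporter lacking rtTA. Strong signal that doxycycline suppresses indicates tTA. If any line has it, build the transposon with a cumate switch instead and use that throughout.

Select by sorting, because immortalized lines often already carry puromycin, neomycin or hygromycin resistance.

Electroporate at about 3:1 transposon to transposase, using modest DNA amounts to limit copy number, and grow in tetracycline-free serum. After 10 to 14 days, sort single cells with low to moderate fluorescence, since the brightest tend to leak most. Screen 12 to 24 clones per line for normal growth without doxycycline and uniform induction after 24 hours at 10 to 1,000 ng/mL. Include an empty-vector control and freeze early, as nonresponders gradually take over.

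If leak still prevents expansion, add a destabilizing domain, so that the protein needs both doxycycline and a stabilizing ligand such as Shield-1, provided it tolerates the tag. Lentiviral delivery is better for lines that electroporate poorly. A lox-stop-lox cassette with tamoxifen-activated Cre is an option when expression never needs switching off again.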